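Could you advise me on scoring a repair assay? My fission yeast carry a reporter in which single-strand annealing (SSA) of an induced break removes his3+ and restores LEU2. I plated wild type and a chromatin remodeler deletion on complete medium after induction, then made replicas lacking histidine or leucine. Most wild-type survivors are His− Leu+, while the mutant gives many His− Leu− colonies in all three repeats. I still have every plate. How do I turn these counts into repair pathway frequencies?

The standard scoring calls His− Leu+ colonies SSA and His− Leu− colonies end joining, but a colony with a correctly rebuilt LEU2 can fail on the replica. Your entire double-negative class could be SSA, and the error would recur in every repeat.

Leave that class unassigned until you have read its DNA. Pick at least 10–20 per strain from the complete plates, then amplify and sequence the junction beside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone means SSA. Call end joining only from its own junction, and leave failed PCRs unresolved.

With f as the fraction of tested colonies carrying the SSA product, SSA among survivors is (His− Leu+ + f × His− Leu−) / all colonies. Correct for uninduced background and give a binomial interval for f.

To see whether SSA is simply late, follow the rebuilt junction by qPCR alongside a cutting time course. Report survival, timing and junction type separately. Evidence for this misscoring is limited, so if your sequences match the phenotypes, keep the plate counts.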